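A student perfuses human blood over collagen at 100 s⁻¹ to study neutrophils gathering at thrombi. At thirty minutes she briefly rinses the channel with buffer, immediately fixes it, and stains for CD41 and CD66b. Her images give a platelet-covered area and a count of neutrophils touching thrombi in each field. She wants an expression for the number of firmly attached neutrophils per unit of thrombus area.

Rinsing distorts live tracking, because neutrophils slow and lose their upstream preference once blood stops feeding the thrombi. These cells, however, gathered under flowing blood and were fixed at once, so ordinary endpoint counting applies.

Let λ be the attached cells per unit of thrombus area. A field with area Aᵢ has an expected count of λAᵢ. Adding fields gives an expected total of λΣAᵢ, so the observed counts Nᵢ yield the estimate λ = ΣNᵢ/ΣAᵢ. She should calculate this for each donor and keep the rinse identical between channels.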